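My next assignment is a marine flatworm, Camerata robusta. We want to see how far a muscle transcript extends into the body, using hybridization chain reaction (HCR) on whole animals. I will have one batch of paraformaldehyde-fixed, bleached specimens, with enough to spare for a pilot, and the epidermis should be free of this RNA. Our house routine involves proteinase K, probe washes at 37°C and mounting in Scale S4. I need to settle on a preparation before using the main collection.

An HCR image forms when probes reach their RNA, stay through the washes and trigger chains of fluorescent hairpins, whose light must then escape the tissue. A shortfall anywhere would make expression seem shallower than it is.

In small, bleached Schmidtea mediterranea stained for piwi1 or slit1, replacing protease with the depigmentation solution DEEP-Clear S1 clearly brightens and evens out deep labeling. Washing at 23°C about triples the signal there, and Scale S4 obliterates it. If Camerata behaves similarly, our routine would give me faint or empty images. The combined recipe does work in Camerata, but the separate benefits aren't established for it, so my pilot will measure them.

1. I'll divide the bleached pilot animals, giving half our proteinase K treatment and half S1 alone for 30 minutes at 37°C. Both then get washed in SSCT (5× saline-sodium citrate plus 0.1% Triton X-100).
2. I'll prehybridize for half an hour and hybridize for two hours with 10 nM probes, all at 37°C, setting aside no-probe animals for every condition.
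3. I'll halve each group again for the four 30-minute washes in HCR wash buffer, running one half at 23°C and the other at 37°C.
4. After an SSCT rinse and equilibration in amplification buffer, everything will spend the night at room temperature in hairpins, 60 nM each.
5. I'll wash for upward of an hour in SSCT, allow ten minutes each for 4% paraformaldehyde and 0.125 M glycine, wash once more and mount in 80% glycerol.
6. I'll record single deep planes without altering the settings, since projections let bright surfaces cover for a weak interior. Background will come from the epidermis of probed animals, because no-probe controls cannot reveal stray probe binding.

Each change that improves signal over background and leaves the tissue intact goes into the main run. Wherever one fails, I'll retain our digestion or warm wash.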